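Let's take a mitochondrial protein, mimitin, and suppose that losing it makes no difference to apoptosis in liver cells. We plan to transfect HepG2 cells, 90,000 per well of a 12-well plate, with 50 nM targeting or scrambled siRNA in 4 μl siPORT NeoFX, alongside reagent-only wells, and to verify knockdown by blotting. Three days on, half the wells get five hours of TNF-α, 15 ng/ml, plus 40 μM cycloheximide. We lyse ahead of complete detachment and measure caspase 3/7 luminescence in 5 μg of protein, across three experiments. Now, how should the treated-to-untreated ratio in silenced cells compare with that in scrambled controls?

Cycloheximide blocks synthesis of short-lived survival proteins, allowing TNF-α to activate caspase-8 and then caspases 3 and 7, which cleave the assay substrate to generate light. Because we assay equal protein and lyse before the dying cells are lost, the signal reflects caspase activity per amount of cell material. We might wonder whether transfection itself sensitises the cells, but both siRNA groups share that stress, and our reagent-only wells help to gauge it. Dividing by each group's untreated value then gives its fold activation. If mimitin makes no difference to apoptosis, we expect a clear rise in both groups, with treated-to-untreated ratios that are the same within experimental scatter.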